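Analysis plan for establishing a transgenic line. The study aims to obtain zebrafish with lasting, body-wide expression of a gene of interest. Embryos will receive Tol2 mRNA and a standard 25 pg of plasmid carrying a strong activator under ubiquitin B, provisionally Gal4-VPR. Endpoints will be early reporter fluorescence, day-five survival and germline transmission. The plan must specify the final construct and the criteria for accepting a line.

Early fluorescence will not decide the construct, because Gal4-VPR and QF-VPR look alike on that endpoint. They separate on survival: under these conditions, 15 pg of Gal4-VPR already leaves essentially no embryos alive on day five, while most tolerate QF-VPR. A larger sample cannot compensate for that loss.

Very high doses will be excluded, as QF-VPR then shows some toxicity. Viable ubiquitous lines can express too weakly, so acceptance will require adequate reporter brightness and target expression. The study will proceed with QF-VPR and matching QUAS responders.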